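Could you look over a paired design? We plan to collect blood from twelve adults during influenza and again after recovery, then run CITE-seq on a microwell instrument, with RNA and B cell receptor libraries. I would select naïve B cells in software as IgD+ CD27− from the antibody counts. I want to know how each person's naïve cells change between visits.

A quick paired comparison could mistake a changing cell mixture for changing naïve cells. Memory-classified cells can fill about 30% of this CITE-seq gate, and their share can shift with illness. Labs' results differ, and fluorescence-sorted cells appear much cleaner, so check yours.

Replotting IgD and CD27 cannot verify identity. Score heavy-chain isotype and mutations at both visits, using memory cells as positive controls. If both sets are unswitched and nearly unmutated, keep your gate. Otherwise, measure contamination per sample and confirm each change in cells individually classified as naïve.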